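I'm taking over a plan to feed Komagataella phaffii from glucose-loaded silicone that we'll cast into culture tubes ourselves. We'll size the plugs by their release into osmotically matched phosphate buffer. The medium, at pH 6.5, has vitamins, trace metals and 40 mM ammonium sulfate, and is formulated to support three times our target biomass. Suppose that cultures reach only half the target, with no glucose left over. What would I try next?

A nutrient shortage would be the popular guess, but the recipe has threefold headroom. I'd look instead at the prediction, which rests on testing a material away from the mixture it will work in. Solutes absent from the test can enter that material and change its output, making a short supply look like poor growth.

My candidate is our 80 mM ammonium. Above roughly 20 mM it halves measurable glucose from standard commercial silicone plates, possibly by a reaction within them. One high-release formulation barely responds, for unknown reasons, so I can't assume which ours resembles. If it's sensitive, I'd be blaming healthy yeast.

My next experiment would have no cells: our plugs in complete medium, alongside an ammonium-free version at equal pH, osmolality and temperature. I'd assay three tubes per time point, weigh for water loss, and fit slopes and intercepts. Sensitivity should show as a shallower slope with ammonium. Either way, I'd size future plugs from the complete-medium line.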